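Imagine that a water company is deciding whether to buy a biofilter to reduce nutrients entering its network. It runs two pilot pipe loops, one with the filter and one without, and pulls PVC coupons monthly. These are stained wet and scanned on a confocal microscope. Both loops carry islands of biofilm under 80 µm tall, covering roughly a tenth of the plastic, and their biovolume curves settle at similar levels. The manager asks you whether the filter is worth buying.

Start by looking at the largest islands from the side, in XZ and YZ sections, for both loops and every month. Are they solid, or are they bright caps over darkness? A projection can make those look identical. If dye labels only the cap, your software misses more as the island grows. The unfiltered loop could hold several times as many cells and produce the same curve, and you would reject a filter that works. All that bare plastic offers no reassurance, because the biomass is concentrated in the islands.

Next, get a second measurement from the same coupons. Cut each in two and image one piece. Sonicate the other for about three minutes in filtered, dechlorinated water, scrape it, rinse it and pool the liquids. Run flow cytometry with SYBR Green I for total cells, adding propidium iodide for intact cells. Measure total ATP and subtract the ATP passing a 0.1 µm filter to get the intracellular share. Each concentration, times pooled volume, divided by sampled area, gives an amount per area.

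Before further imaging, take your heaviest growth and raise the dye concentration or staining time until the centers get no brighter, watching background on sterile coupons. Check this remedy against your counts, since it is unproven and darkness can also come from light attenuation or true cavities.

Now calculate foreground voxels times voxel volume over imaged area. With hollow islands, that is a lower bound. Fill their outlines slice by slice and report that figure too, remembering that you may have filled real holes.

Finally, answer the manager. If counts and ATP rise beneath flat curves from hollow islands, judge the filter on counts and ATP, allowing that clumping, sonication damage and extracellular DNA can bias counts. Until you have checked, those matching curves cannot settle the purchase.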